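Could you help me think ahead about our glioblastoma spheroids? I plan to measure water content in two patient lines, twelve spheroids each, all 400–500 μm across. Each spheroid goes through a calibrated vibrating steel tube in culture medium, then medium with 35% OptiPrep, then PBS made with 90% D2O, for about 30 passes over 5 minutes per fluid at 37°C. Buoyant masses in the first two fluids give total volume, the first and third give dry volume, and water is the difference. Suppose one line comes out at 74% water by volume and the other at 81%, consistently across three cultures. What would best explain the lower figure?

The first thing I would consider is whether heavy water reaches the centre of such large spheroids in time. Unexchanged H2O lowers the buoyant mass in the third fluid and gets counted as dry volume, so a tighter line could look drier. To turn 81% into 74%, though, about 9% of its water would have to stay unexchanged through the measurement. Water crosses cell membranes quickly, and with a 250 μm radius and an effective diffusion coefficient of roughly 500–1,000 μm²/s, the exchange time constant is roughly 5–15 seconds. Even if it were somewhat slower, only the early passes of your five minutes would be affected. You can see this directly as a plateau in buoyant mass against pass number, and use those later passes.

The OptiPrep step also deserves thought, because it sets the total volume. Osmotic shrinkage would have to remove about 27% of one line's volume, while sparing the other, to create this gap. That is implausible in a near-isotonic mixture. Iodixanol can also enter open spaces between cells, so your total is really the volume that excludes it. Differences in trapped fluid could contribute, but they too would need to amount to roughly a quarter of the volume, which is a lot for intact, compact spheroids of matched size.

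The best explanation is that the 74% line really does hold more dry material per unit volume: 26% against 19%, or about 1.4 times as much. That most likely means cells more densely filled with protein and other macromolecules, with stored lipid or matrix as possible contributors. Your first and third readings also give dry density, which will help distinguish these. A similar dry density in both lines would suggest more concentrated material of similar composition, while a lower value in the drier line would point towards lipid.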